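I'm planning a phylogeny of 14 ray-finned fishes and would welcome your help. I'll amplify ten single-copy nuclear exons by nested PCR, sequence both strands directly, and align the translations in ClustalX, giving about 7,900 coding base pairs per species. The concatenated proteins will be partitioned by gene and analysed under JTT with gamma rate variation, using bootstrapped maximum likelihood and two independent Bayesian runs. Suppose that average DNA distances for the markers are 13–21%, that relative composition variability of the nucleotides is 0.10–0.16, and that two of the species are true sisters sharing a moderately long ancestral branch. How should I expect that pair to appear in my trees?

Expect them to appear as sisters, with high bootstrap support and a posterior probability at or near 1 in both Bayesian runs.

Your alignment gives roughly 2,600 amino acids, so a moderately long ancestral branch should carry plenty of shared substitutions. DNA distances of 13–21% imply useful variation with little saturation in the proteins. Similar base composition can draw unrelated species together, but that would require a bias strong enough to drive many convergent amino acid replacements. Your compositional variation is modest, and in conserved exons it falls mostly at third codon positions, where translation removes most of it. What remains is very unlikely to outweigh that branch's signal across ten genes.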